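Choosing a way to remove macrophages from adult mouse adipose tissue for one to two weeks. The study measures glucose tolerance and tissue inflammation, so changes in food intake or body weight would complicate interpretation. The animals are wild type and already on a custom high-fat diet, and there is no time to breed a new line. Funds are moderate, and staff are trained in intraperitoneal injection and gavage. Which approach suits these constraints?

I'd use a CSF1R blocking antibody, clone AFS98, which needs no breeding or diet change. A reasonable starting regimen is 400 µg intraperitoneally three times weekly, against a rat IgG2a isotype control. Get a bulk quote for low endotoxin antibody, as two weeks takes about 2.4 mg per mouse.

Depletion is systemic, including liver and gut macrophages, so you cannot attribute glucose changes to fat alone. Recruited inflammatory macrophages may also be less sensitive than resident ones. Pilot three or four obese mice per arm for a week, recording food intake and weight daily and counting CD64+ F4/80+ cells per gram of fat, split by CD11c. Check crown-like structures in sections too.

If depletion is poor, try intraperitoneal clodronate liposomes, around 100 to 200 µl every four to seven days, against PBS liposomes. They are cheaper and reach visceral fat well, but can cause peritoneal inflammation and weight loss, which would confound your readouts. Pexidartinib by gavage avoids reformulating the diet, but it also inhibits KIT and depletes microglia, which can affect feeding.

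For the main study, randomise by weight and baseline glucose tolerance, and accustom the mice to handling first. Test glucose tolerance a day or two after an injection, and add pair-fed controls if intake falls in the pilot.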